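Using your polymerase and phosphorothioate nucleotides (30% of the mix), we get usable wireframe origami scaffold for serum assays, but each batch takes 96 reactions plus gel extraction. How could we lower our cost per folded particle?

I'd drop the gel extraction first, since it often loses half the product or more, then cut the phosphorothioate share and raise the yield per reaction. Track cost per picomole of folded particle as you go.

1. Replace the gel with PEG precipitation or SPRI beads if your product is mostly single stranded. If duplex is substantial, phosphorylate the unwanted strand's primer and digest with lambda exonuclease, testing a little first because phosphorothioates slow it. A biotinylated primer and streptavidin removal avoids that problem.
2. Try 15 to 20% phosphorothioate, which saves a third to half of that reagent and usually amplifies better. Small, uncoated wireframes tend to survive serum best around there, because higher levels start to impair folding. The optimum is approximate, so compare 0, 10, 15, 20 and 30% by folding and survival in one serum lot.
3. For asymmetric PCR, start at 1 µM excess primer and 20 nM limiting primer, then screen 2 to 4 mM magnesium, 30 to 40 cycles and half the enzyme. Pool one master mix and use 100 µL wells if yield holds.
4. Fold with fivefold staple excess, and compare PEG precipitation with spin filters for recovery.

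The biggest saving may be switching to phage-produced ordinary scaffold, which gives milligrams per litre of culture, and coating the particles with oligolysine-PEG at about one amine per phosphate. That's better for repeated batches of one design, provided the coating leaves your shape and ligands intact. Try coating a small unmodified batch before investing, and keep the thio route if you need a bare DNA surface.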